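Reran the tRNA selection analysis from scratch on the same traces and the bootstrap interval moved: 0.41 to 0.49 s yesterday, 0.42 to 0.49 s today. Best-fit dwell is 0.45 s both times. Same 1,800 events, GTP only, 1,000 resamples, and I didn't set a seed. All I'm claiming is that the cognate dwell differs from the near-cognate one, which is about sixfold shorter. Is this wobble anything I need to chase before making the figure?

No, go ahead and make the figure. Without a seed, each run draws different resamples, so the interval endpoints move slightly while the best fit to the original data stays put. With 1,000 resamples and an interval this wide, you'd expect jitter of a couple of milliseconds, enough to tip a value near 0.415 s from 0.41 to 0.42. Your near-cognate dwell is around 0.075 s, so this has no bearing on the claim.

For the final version, I'd do the following:

- Set and record a seed, so that the figure and text always agree.
- Use 10,000 resamples, which cuts the jitter about threefold. The interval won't get narrower, because its width comes from the data.
- Bootstrap the ratio of cognate to near-cognate dwell and report it with its interval, since that states your claim directly.

Quote whatever that run gives to two decimal places for the cognate dwell. In the legend, give the event counts, confidence level, number of resamples and whether you resampled events or molecules.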